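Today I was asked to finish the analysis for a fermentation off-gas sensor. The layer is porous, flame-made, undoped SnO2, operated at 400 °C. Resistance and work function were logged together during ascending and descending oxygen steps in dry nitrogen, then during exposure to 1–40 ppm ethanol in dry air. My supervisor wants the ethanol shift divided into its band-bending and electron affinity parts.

I need a reference in which only band bending moves, so can the oxygen steps provide it? They can fail on flame-made, undoped γ-WO3, where resistance and work function may relate non-monotonically, perhaps because oxygen adsorbs as molecules. My layer is SnO2, though. At this temperature it takes up oxygen as ions and shows classical band bending, and flame synthesis alone is no reason to doubt that. The ordinary calibration is right here.

I'll plot ln R against φ for the oxygen steps, with the routine look at straightness and agreement between directions. The fitted slope equals 1/(m_ref·kT), and kT is 58 meV.

For every ethanol plateau, I'll take dry air as the baseline and calculate qΔVs = m_ref·kT·ln(R/R_air). Provided the bulk is unchanged, the remainder is the affinity shift, Δχ = Δφ − qΔVs. I'll carry the slope uncertainty and probe noise through that subtraction, then give my supervisor both contributions as a table against ethanol concentration.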